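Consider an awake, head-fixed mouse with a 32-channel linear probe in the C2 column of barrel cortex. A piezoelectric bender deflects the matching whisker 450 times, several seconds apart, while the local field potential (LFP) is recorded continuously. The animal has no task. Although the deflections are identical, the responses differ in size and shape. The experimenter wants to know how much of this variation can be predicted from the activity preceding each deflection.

Such variation arises partly because each stimulus reaches the cortex in a different state. State is usually summarized by the LFP level at onset and a synchronization ratio, 1–5 Hz power divided by 1–50 Hz power. That numerator comes from anesthetized recordings. Quiet and active waking differ up to about 20 Hz, which probably explains why it can miss about a third of the predictable variance. Fit the band for each recording as follows.

1. Set aside 30% of trials for testing.
2. Choose one channel near layer 4. Subtract the onset voltage from the first 25 ms of each response, and describe the result with two principal components.
3. Calculate level as the mean of the last 10 ms before onset minus the mean from 1000 to 200 ms before onset. Avoid filters that spread the response backward in time.
4. From the preceding two seconds, calculate R(a,b) = power(a to b Hz) / power(1 to 50 Hz). Try several lower limits starting at 1 Hz, and upper limits from 5 to at least 40 Hz. This breadth matters most, since a search ending near 10 Hz usually misses the optimum.
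5. For each band, train a support vector machine to classify each component's weight quintile from level and ratio, and predict that quintile's mean.
6. Select the band by five-fold cross-validation within the training trials. If tuning is impossible, start with roughly 1–27 Hz.
7. Score the selected band and 1–5 Hz on the test trials as 1 − (summed squared prediction error / summed squared deviation from the mean response).
8. Confirm that the gain exceeds two resampling standard errors and that shuffling trials abolishes prediction.

Report each score with its band. Extra channels are unlikely to help, and current source density predictors can do worse. Retune for shorter windows, other areas, spiking responses, or animals performing a task.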